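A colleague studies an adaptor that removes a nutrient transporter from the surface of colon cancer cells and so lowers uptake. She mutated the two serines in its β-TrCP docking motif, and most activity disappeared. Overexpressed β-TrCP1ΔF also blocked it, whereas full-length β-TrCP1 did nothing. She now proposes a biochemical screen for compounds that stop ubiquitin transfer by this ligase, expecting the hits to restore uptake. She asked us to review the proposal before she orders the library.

Hold the order until you have tested the adaptor in cells lacking both β-TrCP paralogs, with and without receptor added back. The screen assumes that the adaptor needs the ligase, and your data establish only that it needs its motif.

The serine substitutions destroy the docking site, and ΔF covers it. Either could exclude another partner, in which case blocking ubiquitin transfer might leave uptake unchanged. The inert full-length control cannot settle this, since equal expression need not mean equal occupancy of the site.

1. Deplete β-TrCP1 and β-TrCP2 singly and together with independent siRNAs, and quantify the loss, preferably as protein.
2. Confirm that a known β-TrCP process, such as TNF-induced IκBα degradation, fails in those cells.
3. In each condition, divide uptake with the adaptor by uptake without it, because depletion can move the baseline. A ratio of one means abolished activity, the control-siRNA ratio means intact activity, and anything between means reduced activity.
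4. Measure surface and total transporter too, since degradation can stop while surface removal continues.
5. Run the deciding experiment by comparing wild-type adaptor with the serine mutant in parental, double-knockout and add-back cells.

Order the library if knockout brings wild type to the mutant's level and add-back restores activity. If wild type still outperforms the mutant, the motif has a ligase-independent role that your compounds would probably miss.

Loss of activity after siRNA also supports your premise, provided that siRNA-resistant receptor rescues it. Surviving activity is no reason to cancel, however, because residual receptor may suffice.

This advice rests on one protein in a few cell lines. Laboratories disagree about HIV-1 Vpu, whose action against tetherin can survive β-TrCP siRNA yet lose nearly all its motif-dependent component on knockout. Check in the line you will use to validate hits.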